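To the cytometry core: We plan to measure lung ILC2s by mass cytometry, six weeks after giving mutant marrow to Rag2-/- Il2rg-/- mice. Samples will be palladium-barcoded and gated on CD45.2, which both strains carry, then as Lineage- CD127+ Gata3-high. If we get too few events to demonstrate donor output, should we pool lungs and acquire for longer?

Your gate accepts cells from either animal, yet you would attribute them all to one. When a measurement includes an unrecognised baseline, collecting more only measures that baseline more precisely. Pooling could turn scattered host cells into a convincing cluster, even if the mutant makes nothing.

By conventional flow, these hosts can show residual lung Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. Labs differ on finding them, so on our instrument this is a suspicion to test.

Spend the extra time on untransplanted hosts from your colony and wild-type marrow recipients, conditioned alike and barcoded into the same run. Verify engraftment using B or T cells. Add ST2 and CD25, check that the double-positive gate is essentially empty in untransplanted lungs and populated in wild-type recipients, and credit the mutant only with counts clearly above background.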